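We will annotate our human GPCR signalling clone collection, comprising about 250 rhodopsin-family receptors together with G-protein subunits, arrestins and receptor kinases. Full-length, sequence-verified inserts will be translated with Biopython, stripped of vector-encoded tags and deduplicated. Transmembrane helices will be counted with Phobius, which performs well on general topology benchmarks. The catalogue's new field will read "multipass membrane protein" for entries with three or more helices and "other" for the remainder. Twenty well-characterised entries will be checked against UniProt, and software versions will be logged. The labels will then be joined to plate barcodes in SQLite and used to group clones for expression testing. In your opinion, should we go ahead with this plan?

The main question is whether good performance on general benchmarks carries over to a collection dominated by one family. Rhodopsin-family receptors share an architecture, so a prediction error could recur across many entries instead of averaging out, although results differ between labs on how far accuracy within one family departs from general benchmark scores. Their seventh helix, for example, is relatively polar and can be missed, and a first helix can occasionally be mistaken for a signal peptide. Phobius might therefore report six helices, or sometimes five, for a true seven-helix receptor.

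That would matter if the field recorded exact counts or required seven. With a threshold of three, however, a receptor must lose five helices before its label changes, which is very unlikely for a full-length, sequence-verified insert. Counting a real signal peptide as an extra helix would also leave the label intact.

Errors in the opposite direction are similarly remote. G-protein subunits, arrestins and receptor kinases have no membrane-spanning helices. Many associate with membranes through lipid modifications or lipid-binding surfaces, but these do not resemble three long hydrophobic segments. Even a stray predicted helix would leave them correctly labelled "other". Removing vector-encoded tags also prevents added sequence from influencing the prediction.

Twenty well-characterised entries may be easier cases than obscure orphan receptors, and UniProt topology is itself partly predicted, so agreement would not establish that every count is accurate. The check is nevertheless adequate for catching gross translation or parsing mistakes, and the classification is protected mainly by the wide gap between zero and seven helices. The labels will not predict how well each clone expresses, but they only need to separate receptors from their signalling partners for testing.

The plan should go ahead as written. The risk of misclassification appears very low, because the plausible counting errors are too small to carry these proteins across the chosen threshold.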